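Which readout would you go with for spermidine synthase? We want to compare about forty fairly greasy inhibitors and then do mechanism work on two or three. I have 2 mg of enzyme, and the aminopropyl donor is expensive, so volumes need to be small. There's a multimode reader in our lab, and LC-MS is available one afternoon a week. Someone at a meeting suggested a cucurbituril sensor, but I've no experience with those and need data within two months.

I'd use a small-volume endpoint assay with LC-MS detection of methylthioadenosine (MTA). It needs little donor or derivatisation work, and you can freeze quenched plates until your slot. I'd skip the cucurbituril sensor, because it must distinguish spermidine from putrescine and the cationic donor, and greasy compounds can bind the host. With cucurbit[6]uril, the DMSO needed to dissolve them can also displace the dye and erase most of the signal. Development could take your whole two months.

1. Spend two weeks establishing conditions. Start with 20 µL reactions in 50 mM HEPES at pH 7.5, with 1% DMSO, 5 to 10 µM donor and putrescine near its Km. Titrate enzyme from about 1 to 50 nM, aiming for under 15% conversion in 15 to 30 minutes, since MTA inhibits. Your 2 mg is ample.
2. Quench with formic acid in methanol or acetonitrile containing labelled MTA, spin, and dilute with water. Use a short C18 run, diverting the salts to waste and washing off the inhibitors after each injection.
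3. Screen at 1 and 10 µM in duplicate. With controls, that's about 180 injections, or nine hours at three minutes each, so allow two or three afternoons or ask about overnight queues. Include enzyme-free blanks, because the donor can contain or degrade to MTA, and a known inhibitor such as trans-4-methylcyclohexylamine.
4. Run eight-point curves on the best five or so. Check solubility and retest with 0.01% detergent to catch aggregators, agreeing the detergent with the MS operator first.
5. Keep the last three weeks for mechanism, varying each substrate separately and testing preincubation and jump dilution.

If instrument time is too tight, HPLC with UV detection of MTA at 260 nm is the simplest fallback, though it needs more product. For many kinetic curves, a plate assay coupling MTA nucleosidase to adenine detection is better and removes product inhibition, but you must counterscreen the coupling enzymes.

Order the labelled standard and enough donor from one lot now, and freeze the donor in mildly acidic, single-use aliquots.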